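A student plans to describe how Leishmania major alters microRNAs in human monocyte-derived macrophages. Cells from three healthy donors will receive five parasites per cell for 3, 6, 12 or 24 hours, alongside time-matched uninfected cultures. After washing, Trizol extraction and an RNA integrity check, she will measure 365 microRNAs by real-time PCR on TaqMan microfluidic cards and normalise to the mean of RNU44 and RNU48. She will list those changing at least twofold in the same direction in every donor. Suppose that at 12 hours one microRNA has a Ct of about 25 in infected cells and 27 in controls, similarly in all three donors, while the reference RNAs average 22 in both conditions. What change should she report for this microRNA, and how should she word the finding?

Let's start with the subtraction. In infected cells we have 25 minus 22, giving a ΔCt of 3, and in controls we have 27 minus 22, giving 5. The ΔΔCt is therefore −2, which means fourfold more microRNA if the product doubles each cycle.

Could the card have produced that difference? Its reactions are tiny, so scarce targets become erratic, especially at Ct values in the thirties. At 25 to 27 we are in a comfortable range, where technical scatter is typically a few tenths of a cycle. We would need a full cycle of error to reach her twofold cutoff, and two to erase the effect, recurring in all three donors. Any fixed assay bias largely cancels because we compare the same assay between conditions. Even at 90% efficiency, we would get about 3.6-fold.

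We might also wonder whether parasite RNA distorts the normalisation. It could dilute the human RNA, but it would dilute the target and the human references together, and those references stay at 22. The time-matched controls also account for changes due to time in culture.

So she should report an approximately fourfold increase, which meets her criterion. We could write: "At 12 hours after exposure to L. major, miR-X was approximately fourfold more abundant in macrophage cultures than in time-matched uninfected controls (ΔΔCt about −2, normalised to RNU44 and RNU48), with similar increases in all three donors."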